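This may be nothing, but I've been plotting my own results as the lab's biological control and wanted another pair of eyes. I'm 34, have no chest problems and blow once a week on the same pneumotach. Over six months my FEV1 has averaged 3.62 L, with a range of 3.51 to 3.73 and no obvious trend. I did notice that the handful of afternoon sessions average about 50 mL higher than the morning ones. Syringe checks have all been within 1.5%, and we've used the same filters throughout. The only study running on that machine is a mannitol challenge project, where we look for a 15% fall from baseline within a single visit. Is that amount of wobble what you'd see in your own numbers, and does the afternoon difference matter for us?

That wobble is normal, and the afternoon difference doesn't matter for your study. Your whole range is within about 3% of the mean, which is good repeatability for a healthy adult over six months. With no trend and syringe checks within 1.5%, there is nothing to fix.

The extra 50 mL is about 1.4% of your FEV1. It fits the usual daily rhythm, in which lung function is a little higher in the afternoon, although with only a handful of sessions it could also be chance. Your mannitol test compares each person with their own baseline from the same visit, and a 15% fall in someone your size is about 540 mL, more than ten times that difference. If participants return for repeat challenges, book them at a similar time of day, as airway responsiveness also varies.

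Carry on weekly, at a consistent time when convenient, and add lines to your plot at the mean plus and minus two standard deviations. About one point in twenty will fall outside by chance, so just repeat an isolated one. Check for leaks, a dirty screen or wrong ambient settings if two in a row fall outside, one exceeds three standard deviations, or a sustained shift appears.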